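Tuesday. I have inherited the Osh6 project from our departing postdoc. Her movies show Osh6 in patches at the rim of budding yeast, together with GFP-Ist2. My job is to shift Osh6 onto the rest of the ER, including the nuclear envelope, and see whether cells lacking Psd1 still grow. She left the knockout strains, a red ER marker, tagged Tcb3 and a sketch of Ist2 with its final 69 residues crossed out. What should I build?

I should transplant Ist2's Osh6-binding segment, residues 704–761, onto an ER protein that already localizes reliably. Her sketch assumes that Ist2 will drift through the ER once it lets go of the plasma membrane. But Ist2[1–877] is liable to end up mislocalized in what look like aggregates, native promoter or not. Giving it a different plasma membrane anchor cures that, so the long floppy tail apparently has to be held at each end. If I used the truncation and the cells failed to grow, I could not tell misplaced Osh6 from ruined Ist2.

First, I will design several fusions, since the transplant is only a proposal. Each will have the segment facing the cytosol, with some 25 to 40 residues separating it from the membrane so that Osh6 can dock.

Second, I will make two comparison plasmids. One is her truncation. The other carries a prenylation anchor in place of the missing end, which asks whether the native anchor is special. It will tether again, so it cannot serve for relocation.

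Third comes microscopy in ist2Δ, where no wild-type copy can pair with a bad construct and disguise it. Full-length Ist2 goes alongside. A nuclear ring matching the red marker is what I need, while rim patches matching Tcb3 mean contacts. Faintness or odd spots in clone after clone will send me back to the design, because choosing low expressers is no dependable fix.

Fourth, I must see Osh6 actually follow the fusion. A binding-site mutant will show me the normal cytosolic background.

Only then will I image a phosphatidylserine reporter and spot ist2Δ psd1Δ transformants on plates without ethanolamine.

This worry rests on images of one tether, without biochemical proof of aggregation, and labs do not all agree. Imaging her truncation myself will tell me whether it applies here.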